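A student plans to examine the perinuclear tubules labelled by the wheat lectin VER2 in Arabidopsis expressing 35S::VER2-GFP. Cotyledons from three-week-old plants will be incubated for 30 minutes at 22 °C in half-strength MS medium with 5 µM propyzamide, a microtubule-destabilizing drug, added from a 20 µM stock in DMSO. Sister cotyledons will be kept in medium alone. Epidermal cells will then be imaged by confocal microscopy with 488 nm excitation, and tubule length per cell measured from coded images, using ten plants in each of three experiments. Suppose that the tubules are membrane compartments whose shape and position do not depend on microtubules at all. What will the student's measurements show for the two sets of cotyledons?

I start with what the measurement responds to. Tubule length reports wherever GFP forms an elongated structure, so it will change if membranes fragment, the cytoplasm shrinks or the protein redistributes, whatever the cause. If microtubules are irrelevant, propyzamide itself should do nothing, and the two sets should match provided nothing else differs between them.

But only the treated set receives DMSO, so could the solvent alter the tubules? At the usual 0.1% or so, I would dismiss that over 30 minutes, and I would only begin to worry at a few percent. Here, reaching 5 µM from a 20 µM stock is a fourfold dilution, which makes the bath 25% DMSO, roughly 3.5 M. That is far more concentrated than the cell sap. Water will leave the cells before the solvent equilibrates, and DMSO at this level also disorders and permeabilizes membranes. Returning the tissue to an aqueous mount would add a second osmotic shock. The cuticle may slow entry, but I would not expect it to protect a thin, detached cotyledon for half an hour.

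Membrane tubules are particularly vulnerable to this treatment, and their loss would look just like the hoped-for drug effect. Coding the images cannot help, because the damage would be real.

I therefore expect the treated cotyledons to show shorter, fragmented or missing tubules, probably with some shrunken or dead cells, while those in medium alone keep theirs. The student could wrongly conclude that the tubules depend on microtubules. The stock may be a slip for 20 mM, so I would check that first. With a 20 mM stock diluted 1:4,000, 0.025% DMSO in both sets, and a tubulin marker confirming that the drug worked, microtubule-independent tubules should have the same length in both.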